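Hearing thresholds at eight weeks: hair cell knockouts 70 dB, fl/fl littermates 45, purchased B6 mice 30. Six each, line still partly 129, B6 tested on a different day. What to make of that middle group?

My best bet is strain background, since several 129 substrains have early hearing loss, but the floxed allele may itself impair hearing. Purchased B6 mice tested on another day can't separate these, and calibration, electrode placement or body temperature could also contribute to the 15 dB gap.

The deciding experiment is to intercross Cre-negative hets and test fl/fl, fl/+ and +/+ littermates at eight weeks. Use eight to ten each, balanced for sex, interleaved and scored blind at each frequency. If wild types also sit near 45 dB, background or testing explains it. If only fl/fl mice do, suspect the allele or linked 129 DNA, with reduced cochlear protein pointing to the allele. Normal qPCR won't clear it, since transcript can persist without protein.

While those breed, retest a few fl/fl and B6 mice in one session to check the day effect. Check for a retained neo cassette, and genotype ear DNA for the deleted allele, since germline recombination can make fl/null mice look fl/fl.

A retained cassette can be removed with Flp if it is FRT-flanked, but retest afterward, because intronic loxP sites alone can impair a gene. Germline deletion often goes away when Cre comes from the other parent. Background calls for more backcrossing, while disruptive loxP placement needs another allele.

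For now, report the 25 dB difference between littermates as your result, and add Cre-only mice before attributing it entirely to deletion, since some hair cell drivers affect hearing themselves. If the allele proves weak, describe that difference as additional loss on a hypomorphic background.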